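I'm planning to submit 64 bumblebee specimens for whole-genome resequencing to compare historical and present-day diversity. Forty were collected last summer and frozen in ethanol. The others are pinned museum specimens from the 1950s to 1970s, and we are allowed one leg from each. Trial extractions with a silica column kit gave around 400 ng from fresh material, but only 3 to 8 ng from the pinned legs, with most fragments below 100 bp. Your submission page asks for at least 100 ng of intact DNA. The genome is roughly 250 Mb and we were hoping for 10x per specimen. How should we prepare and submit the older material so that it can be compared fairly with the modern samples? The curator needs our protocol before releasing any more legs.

Submit the pinned material as a separate low-input, degraded DNA project, agreed with the facility beforehand. The 100 ng requirement suits standard libraries, and 3 to 8 ng is usually enough for ancient DNA methods. For the curator, I'd propose:

- Photograph each specimen and remove one leg with sterile forceps. Work away from modern DNA and PCR products, including extraction blanks.
- Digest the uncrushed leg overnight with proteinase K so it can be returned. Purify with a short-fragment silica protocol, since standard columns lose small molecules.
- Elute in about 25 µL and ship frozen in low-bind tubes.
- Make single-stranded, uniquely dual-indexed libraries without shearing, using partial UDG treatment to reduce damage errors. Double-stranded ancient DNA libraries are the fallback, but recover fewer molecules.

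Pilot your existing extracts at 2 to 5 million reads each to estimate bee DNA content and complexity before requesting more legs. Reaching 10x takes 2.5 Gb of unique mapped sequence, so budget several times that and expect some legs to fall short.

Modern samples can have standard libraries, sequenced on the same platform. For a fair comparison, trim damaged ends, match read lengths and depths, and estimate diversity from genotype likelihoods in ANGSD at sites covered in both groups. Confirm any trend using transversions alone, because damage inflates historical diversity.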